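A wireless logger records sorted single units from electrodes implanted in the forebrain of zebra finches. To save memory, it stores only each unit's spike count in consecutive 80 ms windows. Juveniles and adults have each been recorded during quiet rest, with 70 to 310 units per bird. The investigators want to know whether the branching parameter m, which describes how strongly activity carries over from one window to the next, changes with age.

A quick fit to all available units could make birds with fewer units appear further from criticality, creating a false age effect.

To see why, start with whole-network activity obeying E[A(t+1) | A(t)] = m·A(t) + h, where h is external input. Iterating gives a regression slope of m^k at lag k. Missing spikes at random only rescales these slopes, giving r_k = b·m^k, the basis of multistep regression.

The logger instead follows fixed units and sums their spikes over long windows, just as calcium imaging does. For n units, the summed autocovariance contains n single-unit terms and n(n−1) cross terms. Changing n changes this mixture, and if the terms decay differently, b cannot absorb the change. In practice m comes out low, often severely below roughly 100 units. Because the error depends on n, measure that dependence and hold n constant.

1. Sum the units, regress A(t+k) on A(t), and fit b·m^k over common lags spanning several autocorrelation times, τ = −Δt/ln(m).
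2. Check stationarity. Reject recordings if adding an offset more than halves the squared residual, the two τ estimates differ by more than twice the smaller, or a straight line beats the plain exponential. A nonsignificant mean slope alone does not disqualify a clearly decaying curve.
3. Refit many random subsets at several sizes, and plot each bird's m against n.
4. Blind to age, choose one count on the plateau, provisionally 125 or more. Exclude birds below it and report exclusions by group. A tiny common count is inadequate because the bias also depends on true m.
5. Average over draws at that count, treating the result as a probable lower bound.
6. Convert any differing window lengths using m_ref = m^(Δt_ref/Δt).
7. Repeat at other counts, including one restoring excluded birds, and confirm that shuffling time flattens r_k to about zero.

The thresholds come from one model and matching itself is untested, so rely on your own curves. If they are flat throughout, matching is unnecessary.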